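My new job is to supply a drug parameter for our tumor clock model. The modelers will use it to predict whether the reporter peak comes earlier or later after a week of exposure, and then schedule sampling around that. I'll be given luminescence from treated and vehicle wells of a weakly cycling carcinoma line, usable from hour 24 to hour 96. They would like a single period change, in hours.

The sign matters most. The model will add my period difference every cycle, so a wrong sign sends the predicted peak further the wrong way each day.

I could fit one curve and pass along its answer, but three weak cycles may not support that. With 50 μM nobiletin in MCF7 Bmal1:luc cells, different estimators give significant changes in opposite directions. That is established for one setup and de-trending method, so for our line it is something I need to check.

First, I'll remove an exponential trend from each raw trace and apply an FFT-based rhythmicity test at p < 0.05. I'll note the passing fraction in both groups, since a difference means little if the vehicle wells have no dependable period.

Second, I'll start afresh from the raw traces, subtract a 24-hour moving average and smooth over 3 hours.

Third, I'll calculate five periods per well within the usable window. One comes from a damped cosine. The others are mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings.

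Fourth, I'll test each treated-minus-vehicle difference with 10,000 label permutations, multiplying the p-values by five for Bonferroni correction. The modelers will see all five differences, because an average could bury a contradiction. This reveals conflicts, though it isn't proven to yield a more accurate number.

Fifth, if significant differences oppose each other, I'll repeat with only the rhythmic wells. I'll compare signs and sizes, as significance can vanish just from having fewer wells. If the directions line up, I'll send both analyses, marked tentative.

With reliable rhythms in both groups, several estimators significantly agreeing and none significantly opposed, I'll supply a signed value and name its estimator. A lone significant result goes over as tentative, and none as no detected change. If the conflict persists or either group cycles unreliably, I'll withhold the parameter and request another reporter before anyone schedules sampling.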